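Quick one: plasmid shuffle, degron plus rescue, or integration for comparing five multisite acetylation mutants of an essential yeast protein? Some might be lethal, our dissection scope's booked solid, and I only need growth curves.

I'd use the plasmid shuffle. It needs no dissection, keeps lethal alleles covered until you test them, and gives you viable mutants ready for growth curves.

Start with a haploid deletion carrying the wild-type gene on a URA3 CEN plasmid. If you don't have one, transform that plasmid in first, then delete the chromosomal copy and confirm both junctions by PCR. Ideally, keep the deletion cassette's homology arms outside the sequence on the plasmid.

- Clone each allele with its native promoter and terminator into a LEU2 CEN vector such as pRS315. Include wild type and empty vector as controls.
- Take three independent transformants each and grow them overnight in medium lacking leucine but containing uracil, so they can lose the covering plasmid.
- Spot tenfold dilutions on 1 g/L 5-FOA and on control plates, and score after three to five days at 30°C. Empty vector should give essentially no growth. Rare colonies from an otherwise dead mutant are usually escapers or recombinants.
- Restreak survivors, confirm they are Ura-negative, and freeze them promptly, since sick strains pick up suppressors.
- Dilute log-phase cultures to an OD600 of about 0.05 in YPD and read every 10 to 15 minutes for 24 to 48 hours with shaking. The essential gene now selects for the plasmid. Compare doubling times with the shuffled wild-type control, and add a 37°C run to expose mild defects.

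Degron plus rescue is better if you need curves for the lethal alleles, because you can watch growth stop after depletion, although residual wild-type protein can mask defects. Integration is better for small differences, around 10% or less, which plasmid copy number variation can blur. You can integrate at a marker locus in the same shuffle strain, still without dissecting.

Before calling any allele lethal, check its expression by western in the covered strain, using a tag to distinguish it from wild type, since multisite substitutions can simply destabilize a protein.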